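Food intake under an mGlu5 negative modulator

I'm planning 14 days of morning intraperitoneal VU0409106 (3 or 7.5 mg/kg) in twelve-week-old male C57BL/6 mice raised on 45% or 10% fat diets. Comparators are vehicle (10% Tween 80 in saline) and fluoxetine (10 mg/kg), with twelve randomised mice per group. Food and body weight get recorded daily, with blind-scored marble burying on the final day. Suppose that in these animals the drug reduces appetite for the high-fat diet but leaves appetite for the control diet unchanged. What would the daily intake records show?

The records should show treated mice on the 45% fat diet eating less each day than their vehicle controls, while treated mice on the 10% diet track theirs. The reduction would probably be larger at 7.5 mg/kg, unless 3 mg/kg already gives the full effect. Compare drug with vehicle within each diet, since the foods differ in energy density.

Sedation or impaired movement could blur this pattern by making mice eat less whatever their appetite. To alter daily totals, though, it would have to be strong and last into the main feeding period. On a standard light cycle, a morning injection comes many hours before mice do most of their eating, and a brief spell of reduced activity leaves the whole night to make up any missed food. Mice too impaired to feed would also be expected to eat less of the control diet, so the 10% groups provide a built-in check. Transient sedation would matter more to a short marble-burying test soon after dosing than to 24-hour intake.

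The diet-selective pattern is therefore what you should expect. Cumulative high-fat intake will fall progressively behind vehicle over the 14 days, probably with less weight gain or some weight loss, while control-diet intake and weight stay close to vehicle. Statistically, this is a treatment-by-diet interaction. Fluoxetine may reduce intake on either diet and need not share that selectivity.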